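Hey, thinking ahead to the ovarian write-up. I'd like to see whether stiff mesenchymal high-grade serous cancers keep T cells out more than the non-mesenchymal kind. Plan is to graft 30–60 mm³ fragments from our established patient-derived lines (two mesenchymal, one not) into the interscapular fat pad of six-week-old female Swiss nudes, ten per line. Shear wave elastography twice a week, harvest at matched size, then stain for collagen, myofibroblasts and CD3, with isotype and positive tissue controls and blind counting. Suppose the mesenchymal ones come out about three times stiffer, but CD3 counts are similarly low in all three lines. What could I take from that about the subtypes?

A tumour can only be shown to exclude T cells if there are T cells available to enter it. Swiss nudes lack a functional thymus. Whereas T cells make up roughly a quarter to a third of a normal mouse's splenocytes, young nudes have at most a few percent. Some extrathymic cells accumulate over months, but they form a small, abnormal population that responds poorly even to human grafts, which is why these tumours take.

The patients' own T cells will not fill the gap. If each passage expands a fragment roughly 20-fold, three passages dilute them about 8,000-fold, even before cell death. Counts should therefore sit near the floor in soft and stiff tumours alike. The staining controls would show that the antibody works, but cannot establish a supply of T cells.

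Subtype drift under mouse skin is a smaller concern. Mouse stroma replaces human stroma, but a threefold stiffness difference with matching collagen and myofibroblast staining would suggest that the relevant phenotype persists. Even perfect fidelity would not rescue the CD3 comparison.

The result would show that these two mesenchymal lines form stiffer tumours than the one non-mesenchymal line. It would say nothing for or against subtype differences in T cell exclusion, because uniformly low counts are expected from the host. That question is better addressed by staining subtyped patient sections, including the donor tumours, for CD3 and CD8 in tumour nests versus stroma. An experimental test needs immunocompetent syngeneic models, humanised mice or transferred T cells.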